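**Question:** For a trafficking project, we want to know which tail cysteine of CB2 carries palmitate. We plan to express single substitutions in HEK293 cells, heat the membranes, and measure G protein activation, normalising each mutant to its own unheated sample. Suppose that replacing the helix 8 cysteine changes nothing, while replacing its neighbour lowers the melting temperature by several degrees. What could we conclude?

**Best answer:** Unequal expression is the usual objection, but your normalisation covers that. My concern is that you would be locating a modification by the damage its removal does in a single environment. A support can be dispensable in one setting and essential in another, while an unrelated change can do harm for its own reasons.

Your setting is the bilayer, and it could lead you to assign palmitate to the neighbour and follow the wrong mutant through the cell. In CB2, losing the palmitoylated helix 8 cysteine can look harmless in membranes yet badly destabilise purified receptor, while a nearby substitution does roughly the reverse.

So that result wouldn't identify the site. Digest wild type and both mutants with trypsin or chymotrypsin, and search tandem mass spectra for an extra 238.23 Da on cysteine. Skip reduction and alkylation, since reducing agents can cleave the thioester, and don't take a missing signal as proof of absence. If you later need purified mutants, rank them all afresh in your final detergent.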